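A rule drawn from typical examples fails selectively on unusual ones. In antibiotic screens, bacteria are streaked away from a producer microbe, and the clear gap beside the producer is measured. For unknown reasons, bacteria sometimes grow nearby yet fail farther out. Such active producers score zero unless the whole streak is compared with a control.

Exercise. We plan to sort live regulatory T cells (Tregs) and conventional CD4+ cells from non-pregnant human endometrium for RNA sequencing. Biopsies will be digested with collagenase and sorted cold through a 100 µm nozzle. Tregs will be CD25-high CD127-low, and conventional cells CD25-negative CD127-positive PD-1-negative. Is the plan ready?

Solution. These gates describe typical blood cells, and tissue cells that differ will be discarded unexamined. Low CD127 corresponds to the clear gap, and a CD127-positive Treg to the overlooked producer. In term decidua, the uterine lining of pregnancy, some Tregs do express CD127, while PD-1-high FOXP3-negative cells are probably conventional effectors. Both fractions could therefore be unrepresentative. Decidual findings vary between laboratories, and for endometrium this is only a suspicion.

Pilot the decidual alternative first: Tregs as CD25-high CD26-low regardless of CD127, and conventional cells as CD25-low/intermediate regardless of PD-1. Keep CD25/CD127 for blood. Surface-stain a spare aliquot, fix it, and stain for the Treg proteins FOXP3 and Helios. For each Treg gate, calculate the share of its cells that are double-positive and the share of all double-positive CD4+ cells it captures. Choose using both values across several donors.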